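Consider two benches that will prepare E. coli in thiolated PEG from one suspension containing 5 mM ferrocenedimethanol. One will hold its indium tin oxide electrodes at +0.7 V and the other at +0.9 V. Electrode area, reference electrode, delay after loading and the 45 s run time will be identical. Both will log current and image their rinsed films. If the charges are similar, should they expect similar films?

Ordinarily one reads similar charge as similar gel, which fails when mediator is cut to 0.5–2 mM around live E. coli: charge passes, but few cells are trapped.

Charge is Q = ∫I dt, so Q/F gives the moles of mediator oxidized, where F is Faraday's constant. Cell-laden gel equals Q/F times some yield. Equal charges therefore imply equal films when yields agree.

Here both benches use 5 mM with identical timing, and charge and cell profiles are alike across these potentials. They should treat the films as comparable and proceed with their routine imaging.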